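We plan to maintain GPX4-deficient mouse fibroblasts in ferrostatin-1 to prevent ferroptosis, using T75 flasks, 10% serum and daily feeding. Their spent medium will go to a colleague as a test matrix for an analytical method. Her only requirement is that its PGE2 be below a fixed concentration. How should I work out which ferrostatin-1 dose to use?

You will be watching a signal fall under an inhibitor, and such a fall can combine several actions of the drug. That causes trouble whenever the whole drop is ascribed to just one of them.

Here ferrostatin-1 may both prevent ferroptosis-associated PGE2 release and reduce what healthy cells normally make. Anyone claiming that the PGE2 came from ferroptosis would need uninduced cells given the inhibitor alone, plus cell-free medium to distinguish release from lost consumption. You, though, only have to meet a concentration limit. Medium below it passes, whichever action got it there and wherever the remaining PGE2 came from.

So do an ordinary titration at your working cell density. Collect medium after the usual day, check viability, and measure absolute PGE2 against standards. Pick the lowest dose that keeps the cells healthy and the medium comfortably under her limit across replicate flasks.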